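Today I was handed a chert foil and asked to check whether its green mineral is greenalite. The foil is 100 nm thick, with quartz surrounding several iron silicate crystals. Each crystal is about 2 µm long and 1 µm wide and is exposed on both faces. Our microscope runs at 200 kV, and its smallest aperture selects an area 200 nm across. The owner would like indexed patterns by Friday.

My default is to record at low dose and index directly, which goes wrong when quartz shares the beam path. A buried nanocrystal gives double-diffraction spots that outlast any subtraction of quartz reflections. For such a grain, I would first let the beam amorphize the quartz, which succumbs faster than greenalite at 200–300 kV.

These crystals, though, reach both faces and are five times wider than my selected area. If I center the aperture on one, there is no quartz above, below or beside it within that area. Extra irradiation would gain me nothing and might cost me the crystal, so my default stands.

I will calibrate on the neighboring quartz at 4.26 and 3.34 Å, move to a crystal's middle, and bring its layers edge-on under weak illumination. My camera length and beamstop must let me distinguish spots 0.43 nm⁻¹ apart. I need the roughly 23 Å superlattice as well as the 7.2 Å basal repeat, since the latter also fits related silicates. I will check spacings and angles on several crystals, then take X-ray spectra from their centers.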